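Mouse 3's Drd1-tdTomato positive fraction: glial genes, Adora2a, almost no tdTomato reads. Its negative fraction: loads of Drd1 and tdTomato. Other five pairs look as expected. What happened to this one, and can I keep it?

Mouse 3's positive and negative fractions were almost certainly swapped. Glial genes and Adora2a belong in the negative fraction, and Drd1 and tdTomato in the positive. A poor sort would make the two look alike, whereas yours are cleanly reversed. It could have happened at collection, during library preparation or in the index sample sheet.

You can keep it once you've confirmed the swap. Run a PCA or correlation of all twelve samples, leaving out the markers that raised your suspicion. Each of mouse 3's fractions should sit squarely with the opposite group, with enrichment comparable to the other mice. Check Xist and Y-linked genes if you used both sexes, to catch a mix-up between animals.

Then compare the sample sheet with your bench notes, and the sorter's event counts with the RNA yields. The negative fraction usually has more cells, so reversed yields can show that the swap happened before library preparation.

If both match cleanly, correct the labels in the metadata, leave the raw files untouched, and report the correction in your methods. Run the main comparison with and without mouse 3 to show that nothing depends on it. If either sample looks intermediate, or you doubt which animal it came from, drop the pair and use the other five.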